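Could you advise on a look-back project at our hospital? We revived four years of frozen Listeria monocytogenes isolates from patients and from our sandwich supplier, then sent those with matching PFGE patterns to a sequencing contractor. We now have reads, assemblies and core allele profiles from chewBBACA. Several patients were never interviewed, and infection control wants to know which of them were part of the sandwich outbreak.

Build a neighbor-joining tree from those assembly-based profiles, root it on a related outgroup, and provisionally count patients inside the clade holding the supplier's isolates and known linked cases. Then confirm every assignment with whole-genome SNPs or whole-genome MLST, and check meal records.

Do this even for near matches. Someone infected elsewhere by the same lineage can be fewer alleles from your cases than the cases are from one another. Thresholds and UPGMA may absorb that patient, whereas neighbor joining allows unequal rates of change and can keep the isolate outside, though success isn't assured.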